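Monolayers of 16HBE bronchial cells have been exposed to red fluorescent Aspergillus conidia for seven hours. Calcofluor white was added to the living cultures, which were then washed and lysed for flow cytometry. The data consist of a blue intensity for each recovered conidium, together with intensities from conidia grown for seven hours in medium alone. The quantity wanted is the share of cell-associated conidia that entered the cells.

A conidium can be dim because a cell shields it or because it binds little dye. Let f be the fraction inside and q the probability that an external conidium is dim. If all internal conidia are dim, the observed dim fraction is

D = f + (1 − f)q, so f = (D − q) / (1 − q).

The usual analysis takes q from medium alone. However, epithelial cells can make external conidia stain weakly, so the true q may approach one while the control's stays small. D then approaches one whatever f is. Matching incubation times cannot recover the missing information.

We therefore need a measurement independent of q, and position provides it. Coculture prelabeled conidia at constant serum, fix, and stain host membranes for 30 minutes with 5 µg/mL wheat germ agglutinin in a contrasting color. Record full-depth confocal z-stacks. Using orthogonal sections, count completely enclosed conidia, I, and surface-bound conidia, S. Then

percent internalized = 100 × I / (I + S).

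Count 100–200 per well, across three wells in each of three independent experiments.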